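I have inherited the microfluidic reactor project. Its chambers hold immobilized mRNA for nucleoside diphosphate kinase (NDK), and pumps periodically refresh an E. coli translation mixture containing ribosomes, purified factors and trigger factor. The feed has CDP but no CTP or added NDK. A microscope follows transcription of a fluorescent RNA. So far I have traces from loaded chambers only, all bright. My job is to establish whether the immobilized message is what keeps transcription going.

I need empty chambers as controls, because each refill could deliver host NDK. Leaving out the purified enzyme does nothing about that. Trigger factor goes first: I can translate without it, and even aggressive repurification may leave its NDK activity high. I will clean the other tagged proteins on two successive stringent affinity columns and give the ribosomes salt and detergent washes. Translation will probably weaken, so I will judge success by the contrast between loaded and empty chambers. The precedent is slim, so I will also assay the feed directly.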